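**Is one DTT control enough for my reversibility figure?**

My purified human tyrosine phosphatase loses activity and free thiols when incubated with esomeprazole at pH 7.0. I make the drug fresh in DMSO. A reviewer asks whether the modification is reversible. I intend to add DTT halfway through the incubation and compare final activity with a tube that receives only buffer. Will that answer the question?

**Best answer:** No, because the DTT tube could finish higher without a single enzyme molecule recovering. DTT quenches the remaining drug while your other tube keeps losing activity.

That matters here because you have no acid activation step. The textbook reversible disulfide is expected from acid-activated drug. Under neutral conditions, omeprazole and its relatives can attach to cysteine in a form that reduction does not remove, possibly a thioether at carbon 2 of the benzimidazole.

Run time courses instead. Bring separate portions to 5 mM DTT when about three quarters, half and a fifth of the activity remains, and leave one without DTT. Claim reversal only if the curves turn upward.

Back this up with Ellman's assay in SDS before and after 15 minutes of DTT, using centrifuged, desalted protein whose concentration you have rechecked. Flat activity together with thiols that stay missing points to a reduction-resistant adduct.

This chemistry rests on limited evidence, and your phosphatase may differ. Include acid-activated drug at the same final pH, and reduce an unfolded sample to look for inaccessible disulfides.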